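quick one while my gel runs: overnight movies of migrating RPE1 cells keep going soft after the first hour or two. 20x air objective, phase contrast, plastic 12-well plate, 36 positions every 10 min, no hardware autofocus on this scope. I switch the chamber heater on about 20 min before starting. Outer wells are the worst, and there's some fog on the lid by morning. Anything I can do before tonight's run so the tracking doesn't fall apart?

This is most likely thermal drift, because 20 minutes isn't enough for the stage and plastic plate to settle. Turn the heater on now and give it at least three hours. Put the plate on the stage with warm medium an hour before starting, seat it firmly, and only then focus each position. Recheck after 30 to 60 minutes if you can.

If your software has image-based autofocus, try about ±20 µm in 4 µm steps every second or third timepoint, carrying the new focus forward. Otherwise take five planes 5 µm apart and select the sharpest afterwards. Time one full loop, since you have under 17 seconds per position. Dropping to 10x gives much more focus tolerance and is usually plenty for tracking RPE1.

The fog also washes out phase contrast and means the lid is cooler than the medium. Swap in a dry, prewarmed lid, block draughts, and set any lid heater 1 to 2°C above the base. Put sterile water between the wells to limit evaporation, and choose fields near well centres, away from the meniscus.

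If it softens again, try refocusing before touching the lid. A sharp image means drift, while persistent haze that clears with a dry lid means condensation.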